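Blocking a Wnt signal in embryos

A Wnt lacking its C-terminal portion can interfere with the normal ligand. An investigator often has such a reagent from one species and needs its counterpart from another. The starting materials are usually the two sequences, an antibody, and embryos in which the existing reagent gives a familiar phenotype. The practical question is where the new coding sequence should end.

Settle the endpoint by experiment. A copied endpoint may inhibit poorly even when it keeps the conserved cysteine and adds no foreign residues. Nor is shorter always better: removing 12 more residues improves the human WNT11 inhibitor and impairs its frog counterpart. Evidence beyond this pair is lacking.

Make the aligned truncation and several neighbors, including one about 12 residues shorter. Inject siblings equally, with full-length ligand and the established inhibitor as references. Select for good protein accumulation and a phenotype specific to inhibition. For Wnt11, that means absent rather than bilateral pitx2c.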